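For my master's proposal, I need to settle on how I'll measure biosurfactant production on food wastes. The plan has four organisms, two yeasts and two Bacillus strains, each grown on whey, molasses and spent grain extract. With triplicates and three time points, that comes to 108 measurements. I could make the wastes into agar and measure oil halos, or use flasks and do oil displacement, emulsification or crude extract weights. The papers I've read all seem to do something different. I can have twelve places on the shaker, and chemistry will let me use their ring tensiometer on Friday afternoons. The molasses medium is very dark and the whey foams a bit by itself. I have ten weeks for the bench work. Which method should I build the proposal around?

Build it around shake flasks, using oil displacement for all 108 samples. It is quick, needs little sample and tolerates dark media.

Run all twelve combinations together three times, giving independent replicates. Use 50 mL in 250 mL flasks at 30 °C and 180 rpm, sampling at 24, 72 and 144 hours. Drop 10 µL of supernatant onto 20 µL of crude oil on 40 mL of water. Include uninoculated media and a Tween 20 curve, and compare wastes within each organism.

Freeze supernatants for Friday tensiometry, testing dilutions of the best because surface tension plateaus. Allow two weeks for piloting, four for runs and four for confirmation and repeats.

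Agar halos suit preliminary screening but may underrate poorly soluble surfactants that stay near the colony. Whey protein confounds emulsification. Use extract weights if a yeast deposits oily product, which supernatant tests miss.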